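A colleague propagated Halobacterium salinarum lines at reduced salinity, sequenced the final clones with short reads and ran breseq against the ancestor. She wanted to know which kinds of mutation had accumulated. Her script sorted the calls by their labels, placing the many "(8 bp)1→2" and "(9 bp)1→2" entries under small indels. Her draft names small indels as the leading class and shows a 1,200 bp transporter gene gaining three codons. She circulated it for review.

The indel total should not stand yet, because those entries are probably insertions of whole mobile elements. Halobacterium has active insertion sequences that duplicate roughly 8–11 bp of target, and breseq can print that duplication without naming the element between the copies.

She should provisionally reclassify every one-to-two call in that range, including the apparently in-frame ones, and then examine clipped reads and their mates. Flanks leading into opposite ends of an element indicate an insertion. Reads holding both adjacent copies with unique sequence on each side indicate a true tandem duplication.

For the transporter and a representative of each repeat length, she should run flanking PCR beside the ancestor, allowing extension for several kilobases. An element usually adds 0.5–2 kb, and Sanger reads from both ends will identify it. A 1,400 bp element would make her transporter an interrupted gene of 1,200 + 1,400 + 9 = 2,609 bp.

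The revised chart should count each duplication and its junctions once. It should also separate confirmed from inferred insertions, since the error rate of judging by length is unknown.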